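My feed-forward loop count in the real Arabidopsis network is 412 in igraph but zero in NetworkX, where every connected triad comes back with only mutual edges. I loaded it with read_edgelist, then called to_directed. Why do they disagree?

NetworkX lost your edge directions on loading. read_edgelist builds an undirected graph by default, and to_directed then replaces every edge with a mutual pair, so no triad can match a feed-forward loop.

Reload with `G = nx.read_edgelist(path, create_using=nx.DiGraph)`, drop the to_directed call, and count with `nx.triadic_census(G)["030T"]`. That should give 412. If it doesn't:

- Compare node and edge counts, since a header can be read as an edge, and igraph keeps duplicates that DiGraph merges.
- Clean both graphs alike, using `g.simplify()` in igraph and `G.remove_edges_from(list(nx.selfloop_edges(G)))` in NetworkX.
- Compare against igraph's own triad_census, because a non-induced subgraph search also counts loops with extra edges.

Rerun anything else you calculated from the old graph, especially degrees and randomizations.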